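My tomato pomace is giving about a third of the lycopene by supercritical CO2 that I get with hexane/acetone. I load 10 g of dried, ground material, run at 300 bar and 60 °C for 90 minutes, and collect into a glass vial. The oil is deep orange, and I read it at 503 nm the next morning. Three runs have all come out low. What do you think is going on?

My best bet is incomplete extraction. Lycopene dissolves poorly in CO2 at 300 bar, so the seed oil and beta-carotene come out first, and orange oil doesn't mean good recovery. Extract the spent pomace with hexane/acetone to see whether the missing two thirds is there.

- If it is, go to 400 to 450 bar and 70 to 80 °C, within your rig's rating. Grind to about 0.3 to 0.5 mm and collect fractions until the colour fades. If pressure is limited, mix in about 10% vegetable oil as a cosolvent, or use 5 to 10% ethanol if you need to evaporate it afterwards. Extra time alone is an uncertain fix, since yield with a weak solvent may level off low or keep climbing. Check by running another 90 minutes at your present settings and reading those fractions separately.
- If the pomace is depleted, rinse the depressurised valve and outlet tubing with hexane/acetone. Lycopene precipitates there, so pool any coloured rinse with your extract.
- If neither accounts for it, suspect overnight oxidation and isomerisation. Read one aliquot immediately and another the next morning. Collect in amber glass with BHT, and store under nitrogen at −20 °C or below.

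Make sure the reference uses the same dried, ground batch, since drying itself destroys lycopene, and read both extracts in the same solvent. Even optimised CO2 may fall short of hexane/acetone, so keep the solvent method if you only need total content.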